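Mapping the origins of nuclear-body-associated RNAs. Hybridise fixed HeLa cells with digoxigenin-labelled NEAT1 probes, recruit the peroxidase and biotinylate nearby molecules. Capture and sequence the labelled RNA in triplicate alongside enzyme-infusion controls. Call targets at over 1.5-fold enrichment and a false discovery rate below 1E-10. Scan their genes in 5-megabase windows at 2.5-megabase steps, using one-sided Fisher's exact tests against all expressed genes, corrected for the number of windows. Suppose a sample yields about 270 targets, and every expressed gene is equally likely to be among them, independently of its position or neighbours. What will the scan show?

Under the stated assumption, the targets are a random sample of expressed genes. With roughly 12,000 expressed genes, each has about a 2% chance of being among the 270. The genome provides about 1,200 overlapping windows, and an average window holds about 20 expressed genes and roughly half a target.

Uneven gene spacing could seem a source of false clusters, because gene-rich regions will collect more targets. However, Fisher's test compares the targets in each window with the number of expressed genes in that same window. A window with 150 expressed genes is expected to hold three or four targets, and is judged against that expectation. Density would mislead a test assuming equal numbers of targets per megabase, but it is already accounted for here.

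The number and overlap of the windows could also produce chance hits. A Bonferroni correction sets the threshold near 4 × 10⁻⁵ per window and remains valid when tests overlap. An average window would need roughly six targets to pass, more than ten times its expectation. Overlap and the discreteness of small counts make the procedure conservative, so the chance of any significant window is at most 5%, and probably appreciably lower. A false discovery rate correction would give much the same outcome when no window is truly enriched.

The scan will most likely show no significantly enriched windows. A plot of raw target positions will show some bunching in gene-rich regions, and a few dozen windows at most may reach an uncorrected P below 0.05, but these should disappear after correction. Significant clusters in real data would therefore indicate a departure from the equal, independent sampling assumed here, which gene spacing alone would not explain.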